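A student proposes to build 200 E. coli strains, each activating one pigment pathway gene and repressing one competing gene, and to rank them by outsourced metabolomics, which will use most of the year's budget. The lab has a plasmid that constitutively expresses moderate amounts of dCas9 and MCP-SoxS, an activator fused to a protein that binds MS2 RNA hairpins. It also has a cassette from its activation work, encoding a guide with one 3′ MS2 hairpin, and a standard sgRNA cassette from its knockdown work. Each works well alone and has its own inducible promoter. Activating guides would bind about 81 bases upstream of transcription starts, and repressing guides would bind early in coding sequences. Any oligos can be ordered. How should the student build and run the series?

The easy route is to put the two existing cassettes on one plasmid, so I'll follow the guides from there. Both are transcribed, and both must load into the same moderate pool of dCas9 before doing anything. Neither faced a competitor when it was tested alone. Separate inducible promoters control how much RNA is made, but they don't reserve any protein for it.

Would the two share evenly? The activating guide carries an extra hairpin at its 3′ end, which could alter its folding, lifetime or loading. My expectation from general guide behaviour, which these facts don't prove, is that the standard sgRNA would win, although some labs see this imbalance and others don't. Activation would then fade while repression still worked, by an amount depending on the partner guide. The metabolomics would be ranking knockdowns with unequal, largely hidden activation.

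I could turn the sgRNA down, but that means finding a narrow induction window that might shift between pairs. More dCas9 risks toxicity. Giving both guides the MS2 scaffold would remove the structural imbalance directly, and it only takes oligos.

What does a repressing guide then bring along? It carries SoxS into a coding sequence. As I know this activator, it needs a tightly defined position upstream of a suitable promoter, so stray activation there is unlikely, and dCas9 should still block elongation. The extra hairpins will also take up some MCP-SoxS, and spacers will still differ in strength. Those are real residual risks, but a small fluorescence experiment can measure their combined effect.

Before ordering the full set, I'd therefore activate one fluorescent reporter and repress another, comparing each guide alone with the pair, using both repressor scaffolds. That also gives me induction levels at which both functions survive.

I'm fairly confident in this choice: build the series with the single-MS2 scaffold on both guides, letting target position decide activation or repression, and repressing from the nontemplate strand. Once the pilot shows both activities holding together, run all 200 at that fixed induction and send them for metabolomics.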